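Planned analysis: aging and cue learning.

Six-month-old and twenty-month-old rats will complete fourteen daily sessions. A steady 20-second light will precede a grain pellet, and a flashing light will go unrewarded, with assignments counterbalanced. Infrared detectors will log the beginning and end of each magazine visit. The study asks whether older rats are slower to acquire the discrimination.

Because equally trained rats variously express learning by waiting, revisiting or responding earlier, and change over sessions, duration alone could understate acquisition. We will report duration, entry count and reversed latency (20 seconds minus latency), assigning empty trials zero.

Each animal's trials, pooled over lights and days, will be standardized and given their own principal component analysis. First component scores, oriented toward approach, will be averaged for a supplementary age × cue × session ANOVA. Its false-positive rate is unestablished, so we will check it by repeatedly shuffling age labels.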